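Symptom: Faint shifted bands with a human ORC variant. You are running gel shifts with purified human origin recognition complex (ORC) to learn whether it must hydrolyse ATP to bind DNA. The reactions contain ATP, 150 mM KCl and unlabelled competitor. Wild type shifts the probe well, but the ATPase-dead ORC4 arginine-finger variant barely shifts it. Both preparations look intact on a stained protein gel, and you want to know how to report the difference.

Likely cause: The substitution may weaken binding directly. Its budding yeast counterpart, Orc4-R267A, looks normal in mild footprinting assays. At 150 mM KCl and 0.3 mg/ml competitor, however, gel shifts reveal that it lacks the roughly sevenfold ATP stimulation of wild type. The human mutation can also impair binding, so faint bands do not demonstrate a need for hydrolysis.

Remedy: Suppress hydrolysis by giving wild-type ORC the slowly hydrolysed analogue ATPγS. Yeast ORC binds about as well with this as with ATP, but confirm that for your complex.

1. Run both proteins with ATP, ATPγS and no nucleotide, keeping binding below saturation. Treat the nucleotide-free mixtures with apyrase before adding ORC.
2. Calculate shifted/(shifted + free) from the single-ORC band, and normalise to wild type with ATP on that gel.
3. Divide each protein's binding with ATP by its binding without nucleotide. A ratio near one means stimulation is absent.

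If wild type binds well with ATPγS while the variant fails, report a binding defect of the variant, and do not attribute it to lost hydrolysis.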